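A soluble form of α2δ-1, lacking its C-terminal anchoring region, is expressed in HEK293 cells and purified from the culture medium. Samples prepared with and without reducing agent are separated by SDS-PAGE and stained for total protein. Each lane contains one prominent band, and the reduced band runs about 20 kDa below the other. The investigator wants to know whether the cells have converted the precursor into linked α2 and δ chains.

**1. Most people would first subtract the two sizes and assign the difference to δ. Does that answer the question?**

It does not. The argument is tempting because opening disulphides usually slows a single chain. Yet this form of α2δ-1 can speed up by about this much while remaining mostly uncleaved, for reasons that are unknown. Neither the downward movement nor its resemblance to the size of δ shows that anything has left.

**2. Which measurements would decide the matter?**

Find out whether the main species keeps its C-terminus and its mass when reduced.

First, calculate the loss expected from cleaved protein, which is about 11 kDa plus glycans for truncated δ.

Second, blot both samples with an antibody against δ or a C-terminal tag. Signal in the large reduced band identifies uncleaved protein. An N-terminal tag would be there in either case. Keep small products on the gel, because free tagged δ runs near 25 kDa. A weak signal there beside a strong large band suggests minor cleavage.

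Third, incubate an aliquot with 10 mM DTT overnight at 4 °C. Desalt it and an untreated aliquot, then measure both by linear-mode MALDI-TOF in sinapinic acid. An uncleaved chain keeps essentially the same mass. Compare the aliquots with each other, since glycans make the sequence mass a poor reference.

Finally, check that the blot and spectra agree. If they conflict, repeat under denaturing conditions, because incomplete reduction can hold cleaved chains together.

**3. What can be claimed before and after these tests?**

Beforehand, give both apparent sizes and state that they do not establish processing, although such constructs are probably mostly uncleaved. Afterwards, a retained C-terminus and mass support "mostly uncleaved", but no precise percentage. The expectation comes only from soluble human and similar porcine constructs, so other truncations and hosts need testing. Native, anchored α2δ-1 is normally processed.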